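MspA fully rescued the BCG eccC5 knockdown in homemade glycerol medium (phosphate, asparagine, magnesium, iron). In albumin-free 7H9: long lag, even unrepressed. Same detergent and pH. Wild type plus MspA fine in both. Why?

My best bet is copper and zinc. 7H9 contains about 1 mg/L of each sulfate (roughly 4 and 3.5 µM), which albumin normally buffers and your homemade medium omits. Either alone can inhibit an MspA-expressing ESX-5 knockdown in M. tuberculosis, probably because the porin admits more than the cells can detoxify. Wild type may cope while the knockdown cannot, since a replacement promoter may not give native EccC5 levels even unrepressed. BCG plausibly behaves alike, but confirm with add-backs.

In order of likelihood:

- Copper, zinc or both are toxic. Add 1 mg/L CuSO₄·5H₂O and 1 mg/L ZnSO₄·7H₂O to the homemade medium, separately and together. A new lag would be convincing. Relief by 20 to 50 µM bathocuproine disulfonate in 7H9 would also implicate copper, but zinc could keep the lag going.
- The cells are adapting to different nutrients. Match the glycerol, add your usual asparagine to 7H9, and see whether the lag disappears.

Run these together from one washed, unrepressed preculture at OD600 0.05, including the empty-vector knockdown and wild type plus MspA. Match antibiotics, since kanamycin can chelate copper. Sensitivity that depends on MspA supports entry through the porin. Rescue by 0.5% albumin is less diagnostic, because it also binds fatty acids.

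For the real experiment, keep the homemade medium or assemble 7H9 with neither copper nor zinc. The iron can stay. Check that cultures emerging from the lag still express MspA and respond to ATc, since these conditions could select for porin loss.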